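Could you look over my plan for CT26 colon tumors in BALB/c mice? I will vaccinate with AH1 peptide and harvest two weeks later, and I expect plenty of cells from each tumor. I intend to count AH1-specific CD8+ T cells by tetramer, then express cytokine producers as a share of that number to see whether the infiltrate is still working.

That share could mislead you. In B16-F10 melanomas after DCT vaccination, tetramer finds fewer cells than IFN-γ staining, so the ratio flatters impaired cells. The gap isn't established for your model, but you have enough material to run both assays. Split each sample into tetramer, AH1-stimulated and no-peptide aliquots, subtract background, and report both counts. Even matching counts could conceal different missed cells. Decide whether the infiltrate works by comparing its IFN-γ-positive cells with splenic ones for IFN-γ intensity, TNF-α, CD107a and sensitivity to diluted peptide.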